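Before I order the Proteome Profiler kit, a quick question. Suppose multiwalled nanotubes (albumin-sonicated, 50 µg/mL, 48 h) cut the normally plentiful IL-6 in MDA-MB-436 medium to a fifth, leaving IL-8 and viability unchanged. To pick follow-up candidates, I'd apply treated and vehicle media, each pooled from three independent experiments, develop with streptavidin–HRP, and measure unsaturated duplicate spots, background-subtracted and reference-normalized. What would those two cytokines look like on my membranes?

Let's follow the medium onto the membrane. Each cytokine binds its capture spot, and biotinylated antibody plus streptavidin–HRP gives us a signal that rises with its concentration. The reference spots don't depend on the sample's cytokines, so normalizing to them preserves a real difference.

We might worry that nanotubes adsorb IL-6. That could matter for explaining the drop, but we have already supposed that the medium contains a fifth as much, and the array will see less either way. Could leftover tubes disrupt detection instead? They would have to survive clarification and washing in quantity, which is unlikely if we spin both media first.

We should also allow for compression, since abundant IL-6 can approach the capture spot's capacity even when the image is unsaturated. That could shrink the apparent difference, but is unlikely to erase a fivefold one at the recommended sample volume.

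So, with both membranes exposed together, we should see strong IL-6 spots for vehicle and clearly fainter ones after treatment, roughly a fifth to a half as intense. IL-8 should look about the same on both. The kit suits candidate selection, and we can then quantify hits by ELISA in the unpooled samples.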